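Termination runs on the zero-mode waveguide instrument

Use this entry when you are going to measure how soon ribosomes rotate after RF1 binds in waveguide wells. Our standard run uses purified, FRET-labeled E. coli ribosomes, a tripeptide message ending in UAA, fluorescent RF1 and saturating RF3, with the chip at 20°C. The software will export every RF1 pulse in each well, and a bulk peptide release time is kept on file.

1. Time rotation from each ribosome's first RF1 binding. This wait is about 30 s, and rebindings skip nearly all of it. Adding the half-second release time to a later pulse cannot recover it.
2. Load complexes with peptidyl-tRNA intact and start acquisition before factor delivery, so that the first binding is captured.
3. Collect for six minutes with long-lived dyes, so that slow rotations count.
4. Keep the chip at 20°C, because the delay drops to around a second at 30°C.
5. File rebindings separately to avoid diluting the average, and report the first-binding mean.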